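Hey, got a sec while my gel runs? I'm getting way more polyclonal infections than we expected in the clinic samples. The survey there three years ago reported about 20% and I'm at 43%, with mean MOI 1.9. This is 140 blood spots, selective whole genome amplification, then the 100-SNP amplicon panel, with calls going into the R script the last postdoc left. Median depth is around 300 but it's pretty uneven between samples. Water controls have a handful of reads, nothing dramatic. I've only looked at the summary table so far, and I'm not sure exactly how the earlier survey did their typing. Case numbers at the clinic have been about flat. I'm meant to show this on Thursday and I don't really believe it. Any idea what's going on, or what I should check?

My bet is that the script is counting low-level noise as extra clones, though some of the gap may be real sensitivity. I'd check in this order.

1. Look at the calling threshold. If one or two minor reads, or one heterozygous SNP, makes a sample polyclonal, you'll overcall. Rerun at 2%, 5% and 10% minor allele fraction, requiring 50 reads per locus and five minor reads. A steep drop points to noise or faint clones, and a single-strain control will help separate them.

2. Ask how the earlier survey typed. A small barcode or msp1/msp2 gels can miss minor clones, so 20% and 43% may both be right.

3. Plot heterozygous SNP count against depth, parasite density and plate position. Whole genome amplification makes weak samples noisy, and clean waters don't exclude cross-contamination. Drop loci that are heterozygous in nearly everything.

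The quickest look is to plot allele fractions for a dozen polyclonal samples. Real mixtures show substantial minor alleles at many SNPs, while noise sits near zero or hits only a few. If high estimates have almost no heterozygous calls and the script uses THE REAL McCOIL's categorical method, rerun with a locally realistic maxCOI. A generous cap can inflate single-clone samples with many missing calls, though that would explain your mean better than the 43%. If it's still unclear, repeat 10 to 15 from DNA with independent amplification and see whether the same alleles return.

On Thursday, show the range across thresholds as preliminary, and say it isn't yet comparable with the old survey.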